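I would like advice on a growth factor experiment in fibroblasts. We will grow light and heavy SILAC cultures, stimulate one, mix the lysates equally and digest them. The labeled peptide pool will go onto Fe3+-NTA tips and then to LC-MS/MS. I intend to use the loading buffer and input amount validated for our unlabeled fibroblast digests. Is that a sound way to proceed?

Your label consists of heavy isotopes within the amino acids, so the peptides bind the resin just as their unlabeled counterparts do. Recovery needs a fresh look when phosphopeptides are tagged with TMT before enrichment, because those can slip through Fe3+-NTA or TiO2 even while specificity and ratios look fine. Your tips will never encounter that tag.

Confirm heavy amino acid incorporation and the mixing ratio, as in any SILAC experiment, and keep the combined peptide load at your validated amount. Then enrich in your usual buffer and plan around your existing recovery figure.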